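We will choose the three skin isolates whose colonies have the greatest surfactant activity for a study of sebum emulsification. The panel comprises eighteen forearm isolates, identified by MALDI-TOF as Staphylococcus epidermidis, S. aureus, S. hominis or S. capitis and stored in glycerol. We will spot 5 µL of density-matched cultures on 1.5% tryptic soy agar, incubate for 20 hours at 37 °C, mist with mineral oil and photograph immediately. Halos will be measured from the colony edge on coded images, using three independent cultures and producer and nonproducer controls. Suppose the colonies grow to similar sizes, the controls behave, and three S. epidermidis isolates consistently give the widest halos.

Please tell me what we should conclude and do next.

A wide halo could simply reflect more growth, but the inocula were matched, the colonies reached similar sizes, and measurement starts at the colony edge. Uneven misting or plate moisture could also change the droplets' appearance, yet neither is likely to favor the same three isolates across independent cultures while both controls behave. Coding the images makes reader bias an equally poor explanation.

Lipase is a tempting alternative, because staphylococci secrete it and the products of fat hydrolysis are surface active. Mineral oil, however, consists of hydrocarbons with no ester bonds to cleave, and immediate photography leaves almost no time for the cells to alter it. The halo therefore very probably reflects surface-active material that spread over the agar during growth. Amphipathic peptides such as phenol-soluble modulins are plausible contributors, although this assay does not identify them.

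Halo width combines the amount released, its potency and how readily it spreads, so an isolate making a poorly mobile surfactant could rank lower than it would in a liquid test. Would anything later in the plan reveal that mistake? The sebum study will contain only the winners, so an active isolate rejected now would never be seen again. Mobility might cancel out among strains making the same molecules, but four species may well make different mixtures. Three winners from one species could reflect either greater activity or a product that travels farther, and replication cannot separate those readings.

Conclude for now that these three have the greatest surfactant reach across this agar. Before choosing, grow all eighteen and the controls on unsprayed plates, scrape each colony into the same volume of water, and measure how widely equal drops spread on Parafilm, again using three independent cultures. This tests material at the colony without requiring it to cross agar. If the strongest extracts plateau, separate them with twofold dilutions. The order may hold, but choose your three on extract activity and report the halo ranking separately.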